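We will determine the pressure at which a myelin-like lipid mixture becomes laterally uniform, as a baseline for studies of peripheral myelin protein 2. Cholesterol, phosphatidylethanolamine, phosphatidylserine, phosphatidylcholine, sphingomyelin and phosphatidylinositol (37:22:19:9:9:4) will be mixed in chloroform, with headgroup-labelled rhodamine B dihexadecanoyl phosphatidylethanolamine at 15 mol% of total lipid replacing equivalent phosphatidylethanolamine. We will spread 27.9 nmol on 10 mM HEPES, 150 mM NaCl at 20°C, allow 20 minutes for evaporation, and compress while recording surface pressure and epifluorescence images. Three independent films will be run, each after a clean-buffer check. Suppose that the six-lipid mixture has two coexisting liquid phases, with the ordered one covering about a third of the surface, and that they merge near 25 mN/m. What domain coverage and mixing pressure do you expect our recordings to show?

Let's write down what we are actually spreading. At 15 mol%, the probe replaces about two thirds of our phosphatidylethanolamine. Each replacement swaps a small zwitterionic headgroup for a bulky, negatively charged one, taking anionic lipid from 23 to about 38 mol%. We also impose two saturated chains on each of those molecules.

Could we still treat it as a tracer? Liquid phase coexistence can respond to composition changes of a few mol%, and we are changing about one molecule in seven. If the probe favours the disordered two thirds of the surface, its concentration there exceeds roughly 20%. That is ample to alter packing, electrostatics and line tension. Rhodamine also self-quenches at these densities, so weak contrast could be mistaken for mixing. Our three films could agree perfectly while sharing both problems.

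We therefore should not expect one-third coverage and merging at 25 mN/m. We will most likely record altered coverage and a shifted or obscured transition belonging to a different mixture, with the direction and size of the shift requiring measurement. We should reduce the probe to about 0.1 to 0.5 mol%, restore the unlabelled phosphatidylethanolamine, and check that halving the probe leaves coverage and mixing pressure unchanged.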